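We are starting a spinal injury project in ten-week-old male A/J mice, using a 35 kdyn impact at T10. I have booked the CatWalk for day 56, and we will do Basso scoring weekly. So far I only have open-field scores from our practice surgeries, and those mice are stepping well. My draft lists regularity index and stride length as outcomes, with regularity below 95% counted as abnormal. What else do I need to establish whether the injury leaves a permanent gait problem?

The most important change is to your outcomes. Expect healthy A/J mice to have regularity around 50%, short strides and abnormal print positions. Your cutoff would label shams as impaired. Even a proper sham comparison could come out empty, because mild contusion may barely move those measures, probably owing to the poor baseline.

1. Specify girdle support as primary and four-paw support as secondary. These can reveal redistributed weight even when step order is already irregular. Keep regularity and stride length as descriptive measures.

2. Calculate girdle support as 100 × (time on only the two forepaws + time on only the two hindpaws) / total time analyzed. For four-paw support, put time on all four paws in the numerator.

3. Take a pilot of sham and injured A/J mice to day 56. The evidence for this ranking comes from one laboratory, so confirm it and demote any measure on which your groups look alike.

4. Use the pilot's standard deviation and group difference to plan about 16 × (SD/difference)² mice per group, giving 80% power at two-sided α = 0.05. A difference of one SD would need about 16 per group.

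5. Confirm plantar stepping before recording. Do not raise the force to 60 kdyn to get a clearer effect, because A/J mice generally fail to regain the stepping that the walkway requires.

6. Average at least three uninterrupted crossings per animal. Compare injured mice with concurrent A/J shams using two-sided tests, without assuming which way support will move.

7. Repeat the comparison with speed as a covariate, since slower mice spend longer on several paws at once.

8. Read the result against the Basso scores. If the open-field deficit persists and gait shows nothing, suspect an insensitive measure before claiming recovery.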